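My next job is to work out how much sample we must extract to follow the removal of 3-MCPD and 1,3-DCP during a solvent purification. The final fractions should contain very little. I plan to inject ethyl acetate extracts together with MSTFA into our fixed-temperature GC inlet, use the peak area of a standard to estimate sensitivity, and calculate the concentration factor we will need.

That factor depends on inlet temperature. Sandwich silylation of these compounds gives more signal around 100 °C than at the usual 200–250 °C, so our default could have me concentrating more sample than necessary. Other labs' results are mixed, so I'll inject one standard in triplicate at 100, 150 and 250 °C here. I'll compare raw areas, as labeled-standard ratios would hide the loss. Whichever setting gives the weaker analyte its strongest repeatable signal is the one I'll use to size the extraction.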